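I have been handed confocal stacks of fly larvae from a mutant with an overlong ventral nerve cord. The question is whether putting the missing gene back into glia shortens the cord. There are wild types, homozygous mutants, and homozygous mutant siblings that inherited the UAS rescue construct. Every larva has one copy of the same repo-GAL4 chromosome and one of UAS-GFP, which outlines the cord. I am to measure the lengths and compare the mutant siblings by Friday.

Are those siblings a fair baseline? repo-GAL4 is a lethal insertion in repo, and one copy can lengthen a mutant cord further. If only the rescue group carried it, that extra length could conceal real recovery. Here, though, every larva has the same driver chromosome for imaging, so whatever it does is already in both mutant groups. The planned comparison stands. I will subtract the mean length of mutants with the rescue construct from that of their siblings without it, and report the shortening with its confidence interval.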